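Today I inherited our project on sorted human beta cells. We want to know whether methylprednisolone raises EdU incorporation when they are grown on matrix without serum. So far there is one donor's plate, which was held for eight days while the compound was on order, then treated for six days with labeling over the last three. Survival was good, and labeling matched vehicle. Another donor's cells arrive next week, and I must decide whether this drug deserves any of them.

Living cells are not necessarily responsive cells. Purified adult rat beta cells without serum can lose their proliferative response to glucocorticoids by day 6, although dosing by day 3 works. Nobody should assume that window holds in humans, but it leaves our negative inconclusive. I will split the next preparation between day 1 and day 8 starts, each with six days of exposure, a final 72-hour pulse and age-matched vehicle. An early-only response would implicate timing. If both are flat, I will check dose, glucose and EdU detection.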